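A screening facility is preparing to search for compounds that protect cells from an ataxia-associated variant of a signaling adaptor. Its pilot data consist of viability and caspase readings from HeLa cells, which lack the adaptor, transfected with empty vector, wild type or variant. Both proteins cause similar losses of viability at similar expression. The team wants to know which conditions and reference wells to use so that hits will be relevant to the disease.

The natural first move is to subtract wild-type death from variant death and treat the remainder as the screening window. To see why this can fail, consider what each well contains.

Let P be the activity of a host paralog that does the adaptor's job. Let W and V be the normal activity supplied by each construct, f the harm from excess total activity, and G any separate harm from the variant. In a simple model:

Wild-type harm = f(P + W)

Variant harm = f(P + V) + G

If the variant has lost some normal activity, the larger f for wild type can offset G, leaving no gap. Lower P until both totals are tolerated, and only G remains. A merely inactive variant would then match empty vector. This reasoning gives the procedure.

1. Measure paralogs that share the adaptor's function or bind it, in HeLa and ideally in neurons. Skip depletion if the host has none in appreciable amounts.
2. Plate at about 70% confluence. Next day, deliver 7.5 nM control or paralog siRNA with RNAiMAX.
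3. After 24 hours, give each group vector, wild type or variant at 1 µg/mL with Lipofectamine 2000. Leave overnight and allow 24 hours of recovery. Adjust these starting doses so that depleted vector wells stay healthy.
4. Read viability and caspases, and blot parallel wells for depletion and matched expression.
5. Calculate R = readout / vector readout under the same siRNA. Across independent experiments, test whether R(variant) − R(wild type) changes with depletion. Verify with a second siRNA.

If only the variant remains toxic, screen in depleted cells, with depleted wild-type wells defining full rescue. If both remain toxic, recheck knockdown and titrate expression first. Validate the phenotype in patient cells against corrected controls, including rescue by lowering the variant.

The model is plausible but unproven, and altered binding between the proteins may also matter. With so little precedent, the six-condition pilot must decide whether it is useful here.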